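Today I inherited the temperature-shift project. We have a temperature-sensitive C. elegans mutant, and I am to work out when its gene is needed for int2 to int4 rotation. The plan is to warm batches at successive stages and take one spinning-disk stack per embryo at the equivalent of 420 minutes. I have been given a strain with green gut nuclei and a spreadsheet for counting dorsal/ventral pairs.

I need to know where the cells go. Nuclei can end up dorsal and ventral without any rotation, so a damaging shift could look harmless. I will add contrasting gut and general membrane labels for every batch. In cross-sections, my midlines will be the ventral neurons and the hypodermis between the dorsal muscles. I will count a turn only if both boundaries move the same way, producing dorsal and ventral cells. One final stack would conceal reversals, so I must also follow the right cell from before rotation.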